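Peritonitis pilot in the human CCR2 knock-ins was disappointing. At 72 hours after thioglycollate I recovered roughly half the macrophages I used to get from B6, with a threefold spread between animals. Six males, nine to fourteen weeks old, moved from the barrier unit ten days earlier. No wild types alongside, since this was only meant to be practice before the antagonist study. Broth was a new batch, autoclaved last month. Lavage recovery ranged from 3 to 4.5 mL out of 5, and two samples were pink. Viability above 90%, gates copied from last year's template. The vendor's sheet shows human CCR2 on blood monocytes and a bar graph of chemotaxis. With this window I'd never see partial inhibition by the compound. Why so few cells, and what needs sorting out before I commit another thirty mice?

My best bet is the young broth, with lavage technique adding scatter, but without wild types you can't exclude a weak receptor.

1. Thioglycollate improves with aging, often over months. Borrow a proven batch, match the formulation, and inject 1 mL of 3 to 4% Brewer's.
2. Lavage with cold PBS containing 2 mM EDTA, correct for recovered volume, and exclude bloody samples.
3. Human CCR2 may respond less well to mouse chemokines. Low blood Ly6C-high monocytes would suggest this. Ask which ligand and concentration the vendor tested, since one strong dose can hide reduced sensitivity.
4. Reset the gates, match ages, and acclimatize for two weeks.

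First run five knock-ins beside five wild types. If both are low, suspect broth or technique. If only knock-ins are, compare chemotaxis to mouse and human CCL2 before committing the thirty, titrating down to the lowest concentration that reliably attracts wild-type cells.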